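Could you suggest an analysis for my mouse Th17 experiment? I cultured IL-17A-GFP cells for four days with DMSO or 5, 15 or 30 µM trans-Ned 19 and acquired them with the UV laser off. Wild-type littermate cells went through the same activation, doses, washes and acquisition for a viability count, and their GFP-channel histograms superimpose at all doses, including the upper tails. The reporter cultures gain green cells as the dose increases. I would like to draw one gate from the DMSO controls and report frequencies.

A hasty verdict would wrongly dismiss your increase as light from the drug. That problem arises when trans-Ned 19 brightens cells in the GFP channel, which can happen with UV off, and pushes negatives over a vehicle cutoff. Each concentration then needs its own gate from equally treated GFP-negative cells.

Your wild-type cells received every dose under matching conditions and did not move. There is no shift to correct, so go ahead with one gate.

Select live, single CD4+ cells. Put the boundary at the 99.5th percentile of the wild-type DMSO sample and copy it to all reporter samples. Calculate the positive percentage for each culture, then compare doses using mice as the biological replicates. Include the wild-type overlay in your figure so readers can see why a shared boundary is valid.

You can read the rise as a higher frequency of reporter-expressing cells. To extend the claim to secreted IL-17A, run an ELISA, and track division because the drug can also slow proliferation.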